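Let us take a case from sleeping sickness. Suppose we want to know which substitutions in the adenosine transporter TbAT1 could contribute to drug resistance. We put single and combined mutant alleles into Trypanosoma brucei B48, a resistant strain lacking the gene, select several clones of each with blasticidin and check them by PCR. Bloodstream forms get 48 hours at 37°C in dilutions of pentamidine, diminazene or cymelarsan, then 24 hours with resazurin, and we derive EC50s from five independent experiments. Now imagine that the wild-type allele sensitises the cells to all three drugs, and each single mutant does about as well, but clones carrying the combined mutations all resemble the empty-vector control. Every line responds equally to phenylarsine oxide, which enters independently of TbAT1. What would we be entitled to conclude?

Three days of growth and dye reduction is some distance from transport, so I would first ask whether the assay could create this pattern. Resazurin reports metabolism as well as cell number, medium components can bind drugs or compete for uptake, and cymelarsan can convert to melarsen oxide in solution. However, all lines share those conditions, and the wild-type allele sensitises cells under them. An artefact would have to erase that shift for three drugs, only in the combined-mutant clones, while leaving phenylarsine oxide sensitivity unchanged. A general growth or dye effect is very unlikely to do that.

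Selection deserves a thought too. Blasticidin is a nucleoside analogue, so if TbAT1 helped it enter, selection might favour poorly expressing clones. But that would act most strongly against working transporters, and your wild-type and single-mutant clones plainly retain function. Several independent clones also make a chance integration defect unlikely. PCR does only establish that the gene is present, so the combined protein could still be unstable or fail to reach the surface.

Finally, expression from a vector may exceed the native level, allowing a partly impaired transporter to deliver enough drug for nearly full sensitisation. This could hide modest defects in the single mutants, but it would not explain away the failure of the combination.

You would be entitled to conclude that the substitutions together abolish detectable TbAT1-mediated sensitisation to these drugs, most likely through loss of functional uptake, while none alone is sufficient in this system. The combined allele is therefore a credible contributor to resistance. You could not yet say that every substitution is needed, that the singles are entirely neutral, or that this allele alone causes treatment failure. Short uptake assays, together with expression and surface localisation measurements, would distinguish an inactive transporter from one that is missing from the membrane.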